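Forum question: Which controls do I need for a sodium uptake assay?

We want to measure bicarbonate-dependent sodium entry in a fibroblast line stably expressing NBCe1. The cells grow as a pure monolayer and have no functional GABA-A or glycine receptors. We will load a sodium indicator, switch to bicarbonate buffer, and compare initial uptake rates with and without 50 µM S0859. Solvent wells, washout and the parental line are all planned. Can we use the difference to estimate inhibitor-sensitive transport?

Best answer: Yes, that design suits the question.

S0859 does cause trouble when a measurement depends on GABA-A signalling. At 50 µM it blocks postsynaptic GABA-A responses in mature cultured hippocampal neurons, so a change in their activity cannot simply be assigned to transport. Even glia in such a dish could be affected through neighbouring neurons. Your whole preparation, however, lacks functional GABA-A receptors. There is no such signalling to lose, and testing a GABA-A agonist would add nothing.

Calibrate the indicator and fit the initial slope after the buffer switch. Subtract the slope in S0859 from the slope in solvent, keeping the solvent concentration and timing the same. Do this for the parental cells too, since they may have transporters of their own. A larger drug-sensitive component in the expressing line supports assigning the extra uptake to NBCe1, and washout will show whether the inhibition reverses.

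Go ahead with the controls you have listed, and report the difference as S0859-sensitive sodium uptake.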